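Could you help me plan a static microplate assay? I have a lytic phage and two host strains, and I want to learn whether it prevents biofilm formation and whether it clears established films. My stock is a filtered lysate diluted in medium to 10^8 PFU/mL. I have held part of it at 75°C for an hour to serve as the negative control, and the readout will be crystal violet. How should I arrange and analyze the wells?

The most important change is to add wells that receive plain medium and make them your baseline. Inactivated stock can raise attached biomass on its own. Dividing by it would then understate any stimulation by live phage, overstate clearance, and possibly turn an increase into an apparent decrease.

1. Adjust each host to an OD600 of 0.15 and dispense 200 µL per well. Leave some wells cell-free as blanks.

2. Give each strain and treatment time its own three groups. Add 10 µL of live stock to P, which delivers about 10^6 PFU. Add 10 µL of equally diluted heated stock to H and 10 µL of medium to U.

3. For prevention, make the additions to different wells at 0, 3, and 6 hours, then stain them all 24 hours after seeding.

4. For clearance, grow the films for 24 hours first. Treat them, then stain separate sets at intervals through another 24 hours. Keep the last time point, because loss can be slow.

5. Record OD600 just before each staining.

6. Work from blank-corrected means within each independent experiment. The live effect is 100 × (P − U) / U, and the heated effect is 100 × (H − U) / U. Present them as two treatments.

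7. Calculate H/U for each condition. Experience with heated stock is inconsistent across labs, and yours may be neutral, but the two baselines are equivalent only if this ratio is close to one.

You can still compare P with H to ask whether heating changes the stock's activity, although that does not cleanly isolate infection. To distinguish particles from debris, include purified phage or phage-free lysate.

Should the live wells stain more heavily, do not conclude that the phage failed. It can kill suspended cells while attachment rises. Consult your OD600 readings and examine the films for dead cells and extracellular DNA.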